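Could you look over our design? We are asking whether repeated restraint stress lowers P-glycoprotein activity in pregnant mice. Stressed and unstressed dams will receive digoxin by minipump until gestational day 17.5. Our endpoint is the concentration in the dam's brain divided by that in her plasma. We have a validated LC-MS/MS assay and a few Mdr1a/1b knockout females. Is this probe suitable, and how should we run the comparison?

Yes, keep digoxin. It gives trouble in pregnant mice when the question concerns transfer to the fetus. Placental P-glycoprotein (P-gp) lies between two syncytial layers, and narrow drugs that cross membranes poorly seem to slip past it through the gap junctions joining them. Your endpoint is maternal brain. There, P-gp faces the blood on a single endothelial layer, with no such detour, and losing it raises the digoxin ratio by tens of times.

I would proceed as follows.

1. Randomise dams to stress or control, and match gestational age and collection time. Treat each dam as one replicate.

2. Confirm in a pilot that the brain-to-plasma ratio has levelled off. Brain can lag behind plasma, especially when efflux is weak, so compare at least two infusion durations.

3. Collect plasma and brain together. Flush the brain's vessels or correct for residual blood, which matters when tissue concentrations are low.

4. Assay both against standards in the matching matrix, making sure that control brains lie above the quantification limit.

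5. Divide brain by plasma concentration for each animal. Compare the log ratios and report the stressed-to-control fold change, F, with its confidence interval. Digoxin's low plasma binding makes modest protein changes a minor concern.

6. Run the knockouts identically to obtain R, their ratio divided by that of unstressed wild types. Estimate the fraction of activity remaining as a = (R/F − 1)/(R − 1). With R as large as it is in brain, halving activity should nearly double the ratio. Use that and your pilot variance to choose group sizes.

7. Include a vascular integrity marker, such as labelled sucrose, since a leaky barrier could also admit more drug.

If the ratio rises and the barrier is intact, the usual interpretation of reduced P-gp function is reasonable.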